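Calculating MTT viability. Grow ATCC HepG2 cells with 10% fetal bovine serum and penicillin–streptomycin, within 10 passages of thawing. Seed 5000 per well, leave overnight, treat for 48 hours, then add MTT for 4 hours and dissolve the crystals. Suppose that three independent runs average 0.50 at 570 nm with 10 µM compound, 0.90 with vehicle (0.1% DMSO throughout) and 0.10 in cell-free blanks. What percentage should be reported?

The cell-free blank contributes to both readings, so it has to come off both. That leaves 0.40 for the treated wells and 0.80 for vehicle. Since DMSO is at 0.1% throughout, its effect is already included in the reference, and these absorbances are within a plate reader's usual working range.

Unnoticed mycoplasma could in principle alter dye reduction or sensitivity to the compound. However, anything that scales both signals equally cancels in the ratio. To move the answer by even ten percentage points, contamination would have to shift the treated signal by 0.08 relative to an unchanged control, a fifth of its corrected value, on average across three runs. A heavy infection could do that, but nothing here suggests one. Low-passage ATCC stock makes it less likely, although penicillin–streptomycin offers no protection. Routine testing is sufficient, and there is no reason to adjust or withhold this result.

MTT also measures the total reducing activity of a well, which depends on both cell number and metabolism. Over 48 hours, HepG2 cells can roughly double, so growth arrest alone could produce a drop of about this size. That matters if you want to claim that half the cells died, but it does not change the conventional viability calculation.

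Report 50% viability relative to vehicle, calculated as 100 × (0.50 − 0.10) / (0.90 − 0.10), for 10 µM compound at 48 hours by MTT assay. Give the standard deviation from the three separately normalized runs alongside it.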